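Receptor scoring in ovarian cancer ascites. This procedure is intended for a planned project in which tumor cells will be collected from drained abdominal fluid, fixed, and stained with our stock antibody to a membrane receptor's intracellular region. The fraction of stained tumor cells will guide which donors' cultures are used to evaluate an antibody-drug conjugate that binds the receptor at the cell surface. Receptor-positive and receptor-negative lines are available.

Most people would run the stock stain and drop every negative donor. That assumes an intracellular epitope speaks for the drug's site. In small cell lung cancer, a low DLL3 tail score usually predicts progression on tarlatamab, but tumors can respond despite plentiful negative circulating cells. The leading explanation is a splice change that affects the tail and leaves the drug's site intact. With this ovarian receptor, treat a comparable mismatch as a possibility to test.

1. Write down where the stain and the conjugate each bind. Each antibody recognizes only its own epitope, so this cheap comparison shows what the stain leaves unmeasured.

2. Set aside cells for a second stain and for RNA before fixing. Later fluid collections may contain a different population.

3. Run the stock stain with both control lines, and divide positive tumor cells by all tumor cells. Use a cutoff validated for this receptor, since the DLL3 threshold belongs to another assay.

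4. Record negatives as "intracellular epitope not detected". Good controls establish that the reagent works, but cannot show that a donor's cells make the same form of the protein.

5. When tumor cells are numerous and negative, stain split aliquots with the stock antibody and a validated extracellular antibody, again with both lines. This step matters most, because it examines the part of the receptor that the drug encounters.

6. If only the extracellular stain is positive, sequence the transcript region encoding the intracellular portion to look for a change. Then try an antibody matched to the conjugate's site, revalidating the cutoff before relying on it.

7. If both are negative, confine the conclusion to the sampled cells. Solid deposits may express the receptor differently.

Retain the stock assay unless the paired stain shows that it misses cells, and complete step 5 before dropping a donor with abundant negatives.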